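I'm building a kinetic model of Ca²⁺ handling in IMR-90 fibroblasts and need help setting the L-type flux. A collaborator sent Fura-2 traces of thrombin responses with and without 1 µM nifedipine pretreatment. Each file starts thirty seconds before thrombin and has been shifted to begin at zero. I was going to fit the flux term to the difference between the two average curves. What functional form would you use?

Treating the difference curve as channel flux is common, but it assumes that nifedipine only blocks channels. In lung fibroblasts it can also push Ca²⁺ up, shifting the baseline or depleting stores. Your late-starting, zeroed files would hide that, so you might fit a flux that does not exist. The effect is not well characterised, so request these recordings before choosing an equation.

1. Ask for a challenge with about 50 mM KCl, swapped for equimolar NaCl, followed by thrombin. If only thrombin evokes a signal, leave the L-type term out.

2. If KCl works, ask for unshifted traces spanning two drug-free minutes and the entire five to ten minutes of light-shielded nifedipine, plus vehicle runs. Compute each cell's ratio minus its pre-drug mean.

3. If that rises beyond vehicle and noise, discard the difference curve. No subtraction restores altered stores, so you will need an unrelated blocker, checked the same way.

Fit an L-type term only when a blocker leaves resting Ca²⁺ unchanged yet reduces both the depolarisation and thrombin signals.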